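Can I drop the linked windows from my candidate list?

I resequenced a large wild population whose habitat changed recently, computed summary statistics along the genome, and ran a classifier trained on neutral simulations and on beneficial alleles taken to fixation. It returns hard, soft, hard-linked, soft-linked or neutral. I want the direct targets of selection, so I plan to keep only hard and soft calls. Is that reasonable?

That risks discarding sweeps still underway. A model that knows only completed sweeps usually labels partial hard sweeps linked, and seldom soft, even when they are exactly centered. They probably resemble a completed sweep's flanks.

Retrain with four extra classes: partial hard, partial soft and a linked counterpart for each, drawing final frequencies uniformly from 0.20 to 0.99. Expect to regain most partial hard sweeps with little loss elsewhere. Findings vary between labs, so compare both models on held-out simulations of your population, scoring each sweep type and position separately.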